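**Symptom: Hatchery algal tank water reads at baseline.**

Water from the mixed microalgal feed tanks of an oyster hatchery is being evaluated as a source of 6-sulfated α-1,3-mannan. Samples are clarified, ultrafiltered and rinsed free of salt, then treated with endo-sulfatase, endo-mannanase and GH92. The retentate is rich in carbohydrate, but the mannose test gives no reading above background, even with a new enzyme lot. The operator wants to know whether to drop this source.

**Likely causes:** Material retained with the mannan can shut down active enzymes. Even successful digestion produces chiefly mannose-6-sulfate, which a free-mannose test misses.

**Remedy:** Log the result as inconclusive. Fractionate by anion exchange with increasing NaCl, identify mannose-rich fractions by acid hydrolysis, desalt them and digest again. Include an exo-acting mannose-6-sulfate sulfatase before testing for mannose.

**Check:** Inhibition is unproven for mixed tank water, so compare pure mannan spikes in purified sample and buffer. Accept "not detected" only when the gains agree, and otherwise purify further.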